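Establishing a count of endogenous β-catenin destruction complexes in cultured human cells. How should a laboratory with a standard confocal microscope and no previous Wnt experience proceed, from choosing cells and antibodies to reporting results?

Start with hTERT RPE-1 cells, which are flat and Wnt-responsive, and count puncta containing both AXIN1 and APC. As a normal baseline, avoid APC-mutant lines such as SW480, and HEK293 derivatives, whose adenoviral E1B-55K can gather endogenous AXIN1 and APC into a perinuclear aggregate that scores as one giant complex. Its prominence may vary between cultures, so if you must use 293s, co-stain E1B-55K and count associated bodies separately.

Try rabbit anti-AXIN1 (C76H11 is a common choice for blots) with a mouse anti-APC, validating each for staining by knockout or siRNA, since APC antibodies are often nonspecific. Fix in 4% PFA for 15 minutes, permeabilize with 0.1% Triton, block in 3% BSA and incubate primaries overnight at 4°C. If staining is too faint, use fluorescent or HaloTag knock-ins, because overexpression creates artificial puncta.

Compare untreated cells with Wnt3a (100 ng/mL, 3 hours), which should raise β-catenin, and G007-LK (1 µM, overnight), which stabilizes AXIN and should enhance puncta. Collect whole-cell stacks with a 1.4 NA objective, 70 to 90 nm pixels and 0.25 µm steps. Detect spots in 3D using thresholds fixed on depleted cells, estimate chance overlap by shifting one channel, and score centrosomes separately.

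Analyze about 50 cells per condition, blinded, in each of three experiments, using experiments as replicates. Report counts, intensities, cell volumes and thresholds. Call the result "detectable AXIN1/APC puncta per cell," since a confocal misses small complexes and merges close ones.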